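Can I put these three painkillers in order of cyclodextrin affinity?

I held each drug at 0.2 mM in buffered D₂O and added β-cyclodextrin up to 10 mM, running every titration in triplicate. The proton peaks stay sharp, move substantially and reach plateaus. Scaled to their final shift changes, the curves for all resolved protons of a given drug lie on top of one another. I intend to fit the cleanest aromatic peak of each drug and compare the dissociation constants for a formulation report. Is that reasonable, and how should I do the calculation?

Yes, your plan is reasonable. Following one peak becomes risky when protons on the same molecule trace differently shaped curves, often because some barely move or never bend. Their apparent Kd values can then differ enough to change a ranking, and you would need to compare separate and shared fits and test the order without each proton.

Your scaled curves coincide, however. At fixed concentrations, Kd sets the shape of the curve, so every proton on a given drug is reporting the same affinity. Picking another peak would give you essentially the same answer. Go ahead as follows.

1. Tabulate the shift of your chosen peak against total cyclodextrin concentration, L, for each titration. Use a chemical shift reference that does not itself bind cyclodextrin.

2. Fit δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P) by nonlinear least squares, with P = 0.2 mM and S = P + L + Kd. Let Kd, the free shift δ₀ and the limiting change Δδmax vary. This form accounts for the cyclodextrin used up by binding, which matters because such complexes often have Kd values near your drug concentration.

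3. Plot the residuals against L. They should scatter around zero without a trend if the 1:1 model is adequate.

4. Fit the three replicates independently, and calculate the mean log Kd and its confidence interval for each drug. Independently prepared replicates capture concentration errors that the software's error for a single fit misses.

5. Rank the drugs, with the smallest Kd indicating the tightest binding. If the interval for the difference between two drugs includes zero, say that the data do not distinguish them.

In the report, give the temperature, the buffer and the peak you fitted. Include the overlay of scaled curves, since it shows readers why that peak represents the whole drug.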